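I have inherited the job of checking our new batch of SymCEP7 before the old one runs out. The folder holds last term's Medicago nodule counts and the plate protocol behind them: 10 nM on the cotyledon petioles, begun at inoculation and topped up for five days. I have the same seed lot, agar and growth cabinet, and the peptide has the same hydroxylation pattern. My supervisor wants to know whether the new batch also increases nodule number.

Can I carry the concentration over? That would be risky if it came from root treatment, since the 1 µM that helps roots gives fewer, later nodules on petioles. But this protocol already uses petioles, at a promoting dose and a suitable starting time, and I am changing neither route nor conditions. I will follow it as written. I will set up water, old batch and new batch, with both peptides at 10 nM and about 24 plants per group, compare each batch with water at 14 days, and repeat independently.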